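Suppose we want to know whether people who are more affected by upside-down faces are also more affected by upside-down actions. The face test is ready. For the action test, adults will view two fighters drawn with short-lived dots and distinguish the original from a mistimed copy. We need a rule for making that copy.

A limb's internal motion depends on its joints' relative timing. Delay shoulder and elbow by a and b, and their timing changes by a − b. Shifting whole limbs makes this zero, disturbing only relations between limbs. Although that sounds configural, people detect it about equally well in upright and inverted fighters, leaving no average cost. Nonzero differences break the limb, and detecting that takes roughly twice as much scrambling upside down. So assign different delays to each limb's joints, and score each adult by dividing the inverted threshold by the upright one.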